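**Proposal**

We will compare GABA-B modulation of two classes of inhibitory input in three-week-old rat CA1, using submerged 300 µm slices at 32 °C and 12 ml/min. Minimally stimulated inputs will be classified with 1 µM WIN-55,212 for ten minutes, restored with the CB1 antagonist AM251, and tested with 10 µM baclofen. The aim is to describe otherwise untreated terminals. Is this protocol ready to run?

**Review**

The design cancels one treatment with another and regards the result as untreated. When a slowly clearing drug is opposed by a blocker, the signal may recover while the receptors remain occupied. Here, baclofen would be tested under CB1 blockade, and any influence of that blockade, in either direction, would be attributed to the terminals themselves.

The antagonist is needed only because the WIN exposure is long, and classification requires no plateau. Before starting, remove AM251 and shorten WIN to two minutes at 1 µM. At the stated flow, sensitive inputs drop by roughly 40% and can recover in about five minutes of washing alone, probably because little drug accumulates. Add some baclofen-first controls, as restored amplitude doesn't prove vacant receptors, and make a stable return to baseline the condition for giving baclofen after WIN.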